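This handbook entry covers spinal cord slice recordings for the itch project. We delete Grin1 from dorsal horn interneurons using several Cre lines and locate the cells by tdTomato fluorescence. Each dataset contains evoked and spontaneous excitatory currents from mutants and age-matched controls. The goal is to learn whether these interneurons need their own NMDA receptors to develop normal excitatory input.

Reporter-positive cells can keep their NMDA receptors, in proportions that depend on the driver. Among hippocampal neurogliaform cells, Htr3A-Cre leaves about a quarter null and half with NMDA/AMPA ratios above 1, whereas Nkx2.1-Cre gives almost complete loss with the same allele. These rough figures may not transfer to spinal cord.

1. Pilot every cross. Do not rely on older animals, since Htr3A-Cre loss is no better at three weeks than at one.

2. Measure every cell, because color cannot classify it. Under GABA and glycine blockade, record AMPA current at −70 mV, then block AMPA receptors and record NMDA current at +50 mV with the same stimulus. Divide the NMDA peak by the AMPA peak.

3. Inspect absolute NMDA currents, because AMPA growth also lowers ratios.

4. Unless loss is uniform, split cells at the lineage-matched control minimum, because pooling dilutes effects.

5. Use escapers and unlabeled cells of the same type as controls, because they share the slice. If only low-ratio cells change, the effect is probably cell autonomous. A shared shift suggests a network effect.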